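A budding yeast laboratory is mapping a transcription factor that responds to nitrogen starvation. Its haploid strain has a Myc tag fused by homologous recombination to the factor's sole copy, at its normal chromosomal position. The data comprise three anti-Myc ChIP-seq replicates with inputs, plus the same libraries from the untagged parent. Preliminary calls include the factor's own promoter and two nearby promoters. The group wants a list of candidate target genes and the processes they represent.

**1. When would peaks around the factor's gene need to be excluded as a block, and does that apply here?**

That precaution applies when the tagged factor comes from a large added clone, such as a BAC or fosmid, which the control lacks. Reads from the clone accumulate over its source interval and can produce calls that survive the controls. One then excludes the interval and restores peaks only on independent evidence. Here the tag was attached to the only copy of the gene, in its normal position. Both strains have the same amount of the surrounding DNA, so the ordinary analysis is appropriate.

**2. How should the group produce its list?**

It should first check read quality, align all libraries to the same assembly and handle duplicates consistently. It should then call peaks for each ChIP against its matched input and remove sites similarly enriched in the untagged parent. That control is useful in yeast because highly transcribed genes often appear in ChIP samples nonspecifically.

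Next, the group should retain peaks supported across replicates and search around their summits for a motif. It can then assign peaks to promoters, noting both genes wherever a promoter is shared by a divergent pair. Finally, it should test functional enrichment against all genes that could have been detected, correcting for multiple testing, and report the thresholds used.

**3. What should happen to the three peaks at and near the tagged gene?**

They should stay if they meet the criteria used everywhere else. Their location creates no extra burden of proof, and a motif match would strengthen them without being a special condition for keeping them. Their genes enter the enrichment analysis with the rest. Binding at the factor's own promoter is a reasonable hint of feedback, which the group could test by mutating the site and measuring the transcript during starvation.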